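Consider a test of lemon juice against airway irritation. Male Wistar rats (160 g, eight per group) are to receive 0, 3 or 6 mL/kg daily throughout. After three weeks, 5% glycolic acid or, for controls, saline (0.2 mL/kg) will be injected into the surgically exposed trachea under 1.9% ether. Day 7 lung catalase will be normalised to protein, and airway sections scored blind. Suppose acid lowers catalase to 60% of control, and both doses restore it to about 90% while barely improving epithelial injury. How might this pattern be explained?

I'll start with what each measurement sees. Each rat gets about 32 microlitres of acid, at roughly pH 2 if unbuffered, which can damage epithelium directly where it lands. Lung catalase a week later mostly reflects tissue beyond that site, including its response to secondary inflammation. The two needn't recover together.

Could ether, surgery and instillation have lowered catalase themselves? They could briefly, but the saline controls undergo all three, the volume is small, and seven days allows substantial recovery. To create a 40% deficit, the procedure would have to affect the acid group far more than its controls, and I see little reason for that beyond the acid itself.

I also wonder about normalising to protein, since exudate could dilute catalase per milligram. Dilution alone would require about two-thirds more protein with no added catalase. That seems unlikely across the lung at day 7 unless the sections show extensive exudate or consolidation.

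So I would read this as lemon juice easing secondary oxidative stress, or maintaining catalase expression, while doing little for the chemical burn. Its flavonoids and ascorbate could plausibly contribute, but swallowed juice cannot neutralise acid in the trachea, and restoring catalase doesn't rebuild epithelium. The similar response at both doses suggests a plateau by 3 mL/kg, with little room left to show a difference. The pattern supports recovery of one lung antioxidant marker, with little protection of the airway lining at day 7.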